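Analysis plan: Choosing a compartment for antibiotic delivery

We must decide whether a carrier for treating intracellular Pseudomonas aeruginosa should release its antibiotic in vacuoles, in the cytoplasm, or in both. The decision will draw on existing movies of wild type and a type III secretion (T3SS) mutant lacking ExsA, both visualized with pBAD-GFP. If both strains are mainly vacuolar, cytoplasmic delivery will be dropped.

The existing movies cannot justify dropping it. Arabinose induction of pBAD-GFP can suppress secretion and spread, making wild type appear misleadingly vacuolar. We will repeat the imaging with a T3SS-promoter GFP reporter in wild type, inducing only the mutant, and score spread in living, invaded cells. Because evidence for this bias is narrow, we will also compare wild-type spread between labels and check secretion with and without induction. The reporter overlooks T3SS-off bacteria, so inside/outside antibody staining of parallel fixed wells will establish the whole distribution before we choose a carrier.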